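Does the widest halo mark the strongest surfactant? On agar misted with oil, the ring around a bacterial colony reflects travel as well as activity. A staphylococcus with a narrower ring can yield the most potent extract, probably because its peptides dissolve poorly and stay put. Any assay that rewards an extra property flatters the samples that possess it.

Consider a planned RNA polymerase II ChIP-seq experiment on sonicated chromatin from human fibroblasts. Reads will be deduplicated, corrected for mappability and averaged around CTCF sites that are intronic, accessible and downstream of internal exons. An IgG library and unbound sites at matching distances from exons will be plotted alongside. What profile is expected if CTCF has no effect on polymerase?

Halos favour molecules that move readily, and read counts favour DNA that is recovered readily. Accessible sites probably have that advantage over their unbound partners. A bump of two- to threefold can therefore appear without extra polymerase, because input alone rises that much at such sites. Unbound sites can remain flat, and IgG can be too sparse to show the rise, making a false pause look well controlled.

To interpret the profile, prepare input from the same fibroblasts and sequence it to comparable depth. For each bin, calculate R as ChIP/input at CTCF sites divided by ChIP/input at controls, and apply Fisher's exact test to the four counts. Expect R near one, meaning no detectable enrichment beyond input. A larger value still falls short of demonstrating occupancy: exclude a local drop in input, then verify the peak independently by sequencing nascent transcripts.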